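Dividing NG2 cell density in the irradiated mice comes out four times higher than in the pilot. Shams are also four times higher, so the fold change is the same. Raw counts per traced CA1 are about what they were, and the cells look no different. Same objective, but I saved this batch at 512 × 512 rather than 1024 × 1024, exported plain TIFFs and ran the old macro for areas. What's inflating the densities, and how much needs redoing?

Almost certainly, the macro is using the pilot's pixel size. At 512 × 512, the same field has pixels twice as wide, so each CA1 contains a quarter as many. Plain TIFFs often lose their calibration, and applying the old scale makes areas four times too small and densities four times too high in both groups.

To confirm, compare the reported CA1 areas, which should be about a quarter of the pilot's. Then read the µm per pixel from an original microscope file in each batch. With unchanged zoom, the new value should be exactly double. If the originals are gone, image a stage micrometer at both settings.

You shouldn't need to restain, reimage or recount to fix this. Correct the scale and rerun the saved outlines, or simply multiply the areas by four and divide the densities by four. Fold changes and p values within this batch stand, but redo anything pooled with the pilot. If the macro also uses size filters or smoothing to pick out cells, rescale those and spot-check a few images.

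For future batches, have it open the native files through Bio-Formats and print the pixel size beside each result.

Separately, irradiation can make microglia divide, and they can be branched and NG2+, inflating an apparent OPC response. If you'll call these cells OPCs and haven't excluded microglia, add Iba1 to your stain on spare sections from both groups to check.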